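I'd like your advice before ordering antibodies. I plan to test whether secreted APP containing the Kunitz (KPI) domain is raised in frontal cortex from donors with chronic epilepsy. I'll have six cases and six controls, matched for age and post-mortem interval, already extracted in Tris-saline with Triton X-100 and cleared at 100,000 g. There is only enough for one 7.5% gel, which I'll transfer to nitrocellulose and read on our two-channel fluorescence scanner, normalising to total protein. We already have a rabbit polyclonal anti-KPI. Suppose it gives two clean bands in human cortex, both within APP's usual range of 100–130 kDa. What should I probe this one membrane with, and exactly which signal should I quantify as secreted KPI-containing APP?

The extracts were made with Triton, so they contain solubilised full-length APP as well as secreted APP. Spinning at 100,000 g will not separate these once the membranes have dissolved. Both carry the KPI domain, so the existing antibody sees both.

It is tempting to call the lower band secreted and the upper band full-length. However, shedding removes only about 10 kDa, and glycosylation shifts APP by as much or more. Mature secreted APP can therefore run with immature full-length APP, and two clean bands could each be mixtures. The polyclonal might also recognise the Kunitz domain of APLP2.

An antibody to the cytoplasmic tail would locate full-length protein, but could not reveal secreted protein beneath it, and subtracting signals from antibodies of different affinities is unreliable. An ordinary N-terminal antibody would not distinguish them either. I need an epitope that exists only after cleavage, such as the free C-terminus left by alpha-secretase.

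That antibody would also see secreted APP695, but the KPI forms are longer and should run more slowly on a 7.5% gel. Cleavage specificity then establishes secretion, while mobility identifies the isoform. Post-mortem degradation worries me less because the groups are matched, and total protein is a suitable denominator.

I would order a mouse monoclonal specific for the cleaved end of sAPPα and use it alongside rabbit anti-KPI in separate channels. I would quantify only the sAPPα-channel signal in the slower band that aligns with KPI staining, normalised to total protein, and report it as KPI-containing sAPPα, since beta-cleaved protein is not counted. My two checks would be confirming beforehand that the monoclonal ignores full-length APP, and running recombinant sAPPα695 and sAPPα751 in spare lanes of a fifteen-well gel to verify separation. I am confident that anti-KPI intensity alone cannot answer the question, and moderately confident that the isoforms will resolve well enough to measure in these cortical extracts.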